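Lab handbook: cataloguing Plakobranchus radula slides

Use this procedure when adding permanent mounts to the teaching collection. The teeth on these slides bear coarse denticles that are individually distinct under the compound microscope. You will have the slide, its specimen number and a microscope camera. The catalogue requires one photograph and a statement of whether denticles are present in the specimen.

These records come from viewing a tooth's edge in transmitted light. Fine denticles can be missed that way, and in Elysia aowthai they can occur on only some teeth, so scoring an Elysia smooth requires electron microscopy of both limbs. Here the denticles are plainly resolved, so a false smooth score cannot arise.

1. Focus on one clearly denticulate tooth, because one establishes presence.
2. Photograph it with the specimen number, so that others can verify it.
3. Enter "denticles present" and file the slide, since light microscopy has answered the question.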